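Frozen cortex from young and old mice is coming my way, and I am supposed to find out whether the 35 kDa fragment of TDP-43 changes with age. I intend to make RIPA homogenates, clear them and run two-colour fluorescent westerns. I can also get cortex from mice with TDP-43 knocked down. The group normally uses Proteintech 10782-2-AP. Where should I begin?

First I must run 10782-2-AP and Abcam ab57105 side by side on identical young, old and knockdown lysates. Simply seeing a good full-length band with our usual antibody wouldn't tell me that I can see a scarce fragment.

In SH-SY5Y lysates, ab57105 finds a faint 35 kDa band that 10782-2-AP doesn't find dependably. That evidence is slim, results differ from lab to lab, and no advantage is established in tissue, so my own cortex samples have to settle it. Since ab57105 is a mouse monoclonal, I also need to remember that its secondary can bind the tissue's own immunoglobulin.

I'll overexpose both views and look for a band that drops with knockdown and has enough signal to measure an age difference. That drop would support its identity, though not prove it. I'll take unsaturated raw intensities, subtract local background, check for 43 kDa spill, and divide by the loading control and, separately, by full-length protein.

I'll commit the cohort to whichever antibody qualifies. If none does, my report will say undetected, not absent.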